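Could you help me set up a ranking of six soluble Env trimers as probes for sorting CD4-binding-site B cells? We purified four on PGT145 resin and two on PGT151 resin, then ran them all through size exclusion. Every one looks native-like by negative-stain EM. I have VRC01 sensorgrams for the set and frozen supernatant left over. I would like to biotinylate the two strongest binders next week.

Put the candidates through a common purification before you rank them, because construct and resin are currently confounded. Each supernatant contains many glycoforms, and an antibody column keeps the molecules it binds best, along with all their distant glycans. VRC01 binding can therefore shift although neither resin targets the CD4 site, and EM will not reveal it.

1. Divide each supernatant among PGT145, PGT151 and a less selective reference, such as 2G12 where the construct binds it. Record yields and keep size exclusion identical.
2. Capture equal amounts for SPR, titrate VRC01 Fab, and survey the other epitope clusters.
3. Calculate Fabs per trimer as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Examine dissociation separately.
4. Rank constructs within each resin, then pick the two best combinations of construct and resin. Make your probes by those exact routes.

Your four PGT145 preparations may be underrated, since apex selection can lower CD4-site binding. That direction is known from only one genotype, so let your own measurements decide.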